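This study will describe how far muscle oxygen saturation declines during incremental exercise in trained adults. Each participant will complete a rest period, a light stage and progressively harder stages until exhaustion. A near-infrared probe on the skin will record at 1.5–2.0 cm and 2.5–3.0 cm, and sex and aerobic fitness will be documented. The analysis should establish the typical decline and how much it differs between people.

We will measure adipose thickness beneath the probe in every participant, however lean, and relate it to that person's fall in saturation. Agreement between separations cannot replace this step. Although slope-based estimates largely remove thin surface absorbers, fat contributes to both estimates and changes less during exercise, so both can understate desaturation.

For each pair, we will compute total hemoglobin as HbT = HbO + HbR and saturation as 100 × HbO/HbT. The fall will be the light-stage value minus the value at exhaustion. We will plot and fit fall = a + b × thickness and give the confidence interval for b. A negative slope will support dilution, subject to checks on sex and fitness. A flat slope with a wide interval will be considered inconclusive.

We will also report 100 × (HbT_long − HbT_short)/HbT_short, reading positive values as suggesting hemoglobin-rich muscle beneath fat.

If falls depend on thickness, we will label them probably attenuated and include thickness in comparisons between people. Lacking a muscle-only reference, we will not estimate the absolute shortfall.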